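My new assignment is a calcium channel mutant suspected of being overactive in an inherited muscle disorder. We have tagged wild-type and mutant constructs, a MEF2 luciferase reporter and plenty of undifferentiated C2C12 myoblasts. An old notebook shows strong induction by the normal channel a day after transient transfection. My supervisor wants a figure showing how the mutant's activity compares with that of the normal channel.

My instinct is to allow a day or two for the channel to reach the membrane and for luciferase to build up. But that strong wild-type induction worries me. If the response tops out, the normal channel gets time to draw level, and I could miss a difference of around threefold.

So the main harvest will be about 9 hours after I add the complexes, using 24-well plates with 100 ng of channel plasmid and 100 ng of reporter per well. As cells are plentiful, I'll also run 6, 12, 25, 50 and 100 ng of channel plasmid for 24 hours, extending upward if there is no plateau. Reporter stays fixed, and neutral plasmid evens out total DNA.

Within each condition I'll calculate (mutant/control) divided by (wild type/control). I'll trust it where both channels are well above control, both have room to rise, and their tags blot equally. A gap seen early and at low doses that closes at high doses would support greater potency. Nine hours isn't established for myoblasts, so I may need to shift it. Every ratio in the figure gets its time and dose.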